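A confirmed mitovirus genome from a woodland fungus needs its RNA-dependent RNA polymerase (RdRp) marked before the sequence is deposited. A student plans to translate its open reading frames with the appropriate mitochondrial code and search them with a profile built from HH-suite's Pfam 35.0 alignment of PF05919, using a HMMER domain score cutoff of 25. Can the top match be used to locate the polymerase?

Start with how a match arises. A profile records which amino acids are favored at each position of an alignment, and a sequence scores well when it follows those preferences. What a hit means therefore depends both on what the profile recognizes and on what is available to be found.

In a large database of uncharacterized proteins, the available sequences include many reverse transcriptases (RTs), which are distant relatives of RdRps. There, this profile at this cutoff yields mostly RT-like hits, and each must be compared against both kinds of polymerase.

For that confusion to occur, however, an RT has to be among the sequences searched. Every sequence here comes from one confirmed mitovirus genome, which encodes an RdRp and no RT. However well the profile might score an RT, it will meet none, and a rival RT profile would have nothing to remove.

It follows that the ordinary best hit answers the question. The student should run the search as planned, annotate the top-scoring reading frame as the RdRp, and record the matched domain's coordinates.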